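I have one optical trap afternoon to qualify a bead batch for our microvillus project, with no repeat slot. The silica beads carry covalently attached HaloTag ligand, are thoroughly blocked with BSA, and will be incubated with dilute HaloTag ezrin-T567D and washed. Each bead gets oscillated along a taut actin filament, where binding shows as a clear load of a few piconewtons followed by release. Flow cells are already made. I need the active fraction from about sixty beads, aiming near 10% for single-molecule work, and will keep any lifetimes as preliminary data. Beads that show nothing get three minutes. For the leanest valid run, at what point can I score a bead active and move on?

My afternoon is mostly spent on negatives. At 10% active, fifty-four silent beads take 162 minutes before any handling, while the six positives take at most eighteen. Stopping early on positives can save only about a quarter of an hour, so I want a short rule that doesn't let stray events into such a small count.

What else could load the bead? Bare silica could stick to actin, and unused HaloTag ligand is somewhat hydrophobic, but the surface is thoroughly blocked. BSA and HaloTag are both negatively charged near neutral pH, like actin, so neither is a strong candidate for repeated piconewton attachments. I also plan to keep lifetimes, so I need to know what breaks when the load disappears. Could it be ezrin's hold on the bead? During incubation the fusion meets plenty of BSA as well as ligand, and a molecule that merely adsorbs might last through the wash. It could grip actin normally, then peel away under force. I would record both a false positive and a lifetime cut short. A covalently held molecule should remain available for another pass.

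Reasoning takes me only as far as that possibility. Single-event beads have been observed experimentally despite good blocking, and neither their cause nor their frequency is firmly settled. Watching for recurrence exposes them, and just two would move my count from six to eight.

I'll score a bead active when it completes a second distinct load and release, and then move on. If three minutes yield only one event, I'll keep the bead in the total but exclude it from the positives and lifetimes. I'll list those beads separately, since a few may be genuine slow binders.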